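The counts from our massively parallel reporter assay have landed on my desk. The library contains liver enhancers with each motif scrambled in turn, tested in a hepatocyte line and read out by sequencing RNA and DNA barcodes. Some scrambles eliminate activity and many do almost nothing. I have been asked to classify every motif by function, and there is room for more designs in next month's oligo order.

Each scramble reports a motif's effect only in the presence of all the remaining motifs. A repressor that is fully neutralized by its neighbor will therefore score near zero, and the neighbor will score like a powerful activator. Deeper sequencing of these singles cannot expose that arrangement.

The spare oligos should go to pairs. Within each enhancer, I'll scramble every essential motif together with each quiet or mildly activating one whose factor these cells express, giving priority to known repressors. Dead variants are precisely the backgrounds I need. I'll also remake the parent and both singles so that each quartet shares a library.

Activity will be RNA over DNA, scaled to common controls. For essential motif A and quiet motif B, I'll compare B-scrambled minus parent with both-scrambled minus A-scrambled. A flat or slightly negative first contrast with a reproducibly positive second earns the label "A counters repression through B." If both are positive, B is an ordinary repressive element. Without recovery, A is provisionally activating.

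Pairs lacking a double remain unclassified. I don't know how common this arrangement is, and motif matches alone won't identify the proteins.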